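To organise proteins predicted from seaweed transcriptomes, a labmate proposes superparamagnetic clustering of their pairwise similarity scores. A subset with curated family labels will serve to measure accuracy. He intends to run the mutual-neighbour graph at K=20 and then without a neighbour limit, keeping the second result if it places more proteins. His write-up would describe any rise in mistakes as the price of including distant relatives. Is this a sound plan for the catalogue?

The weak point is that the unlimited run reconsiders every protein, including those that were correctly placed. In PDB sequences judged against SCOP, this change produces most of its extra mistakes among proteins already clustered at K=20, while the new arrivals are usually right. Large fixed K also costs accuracy in SwissProt and bacterial genomes. How the mistakes would divide in seaweed is an open question, so his explanation needs separate scores for proteins found in both runs, only the second, and only the first.

For a similar protein collection such as his, the place to start is a stepwise increase that preserves earlier assignments:

1. Drop hits with E above 0.1 and set each remaining distance to −1/log10(E).
2. At K=2, sweep the temperature up from 0.0001 to 2, moving by 0.01. Use 20 spin states and 200 warm-started iterations at each value, and connect neighbours correlated above 0.5.
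3. Take as leaves the clusters that dissolve without yielding two or more subclusters of at least three proteins.
4. Make those memberships permanent, and keep from each leaf the one protein with the least summed distance to its fellow members.
5. Combine the kept proteins with everything unplaced, and repeat the sweep and leaf handling at K=6, 20, 64 and all neighbours.

Relative to K=20, this covers about 5–10% more of PDB and SwissProt, with an error rate lower by around a sixth to a third. In bacterial genomes it cuts errors without adding much coverage, so he should confirm the seaweed figures using his curated subset and his K=20 run.

That subset will also reveal families scattered over several leaves, a fault that majority-label scores ignore. He should build the catalogue stepwise, count the clusters per curated family, and merge the fragments before naming families.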